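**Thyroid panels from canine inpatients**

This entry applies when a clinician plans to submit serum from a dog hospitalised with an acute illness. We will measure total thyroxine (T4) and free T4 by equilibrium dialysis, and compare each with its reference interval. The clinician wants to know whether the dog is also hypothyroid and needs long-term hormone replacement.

1. **Read total T4 first.** When it is normal, free T4 nearly always is too. When it is low, free T4 can be low even without hypothyroidism.
2. **Do not report low free T4 during illness as diagnostic.** Doing so risks needless lifelong treatment.
3. **Request another sample after recovery, two to four weeks from discharge.** Recovery removes the influence of the acute illness. The interval itself is a working convention.
4. **Check our own performance.** Laboratories disagree, with reportedly about 40% to 97% of presumed euthyroid (not hypothyroid) sick dogs with low total T4 showing normal free T4. Tally admission results from about 20 such dogs later confirmed euthyroid, and quote the full range meanwhile.
5. **Keep the tally unbiased.** Exclude dogs with normal total T4, which inflate it, and arrange follow-up regardless of free T4 so that the result does not determine who is counted.
6. **Set policy from the count.** If many read low, advise deferring tests until recovery. If almost all read normal, keep offering inpatient testing and repeat every low result.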